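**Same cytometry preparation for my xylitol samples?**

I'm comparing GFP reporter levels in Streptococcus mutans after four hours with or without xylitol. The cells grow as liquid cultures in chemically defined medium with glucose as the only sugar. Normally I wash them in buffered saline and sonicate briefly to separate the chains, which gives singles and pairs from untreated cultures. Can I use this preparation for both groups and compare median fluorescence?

Yes, keep your brief sonication and apply it identically to both groups. Match the sample volume and approximate cell density, and keep the tubes cold.

The time to distrust a routine developed on untreated cells is when you stress an established, sucrose-grown biofilm. There, a few hours of xylitol can make the material much harder to break apart, apparently because a surface lectin binds the cells to the glucan matrix. Large pieces survive and get gated out, so the sonication has to be chosen using the toughest treated sample.

Your cells are growing in suspension on glucose. S. mutans needs sucrose to build that glucan, and nothing in your preparation supplies dextran in its place. Even if xylitol induces the lectin, there is no glucan matrix for it to hold, so this mechanism gives you no reason to sonicate for longer.

Acquire both groups with the same detector settings and your usual gating. Include a strain without GFP to establish background, take the median for each culture, and compare those medians across biological replicates.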